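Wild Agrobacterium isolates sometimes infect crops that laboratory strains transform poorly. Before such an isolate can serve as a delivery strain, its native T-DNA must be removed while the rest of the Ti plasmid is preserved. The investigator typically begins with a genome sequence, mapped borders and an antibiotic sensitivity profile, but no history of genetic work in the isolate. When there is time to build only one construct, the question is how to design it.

The customary suicide vector must recombine before it disappears. In some strains it fails to do so, and larger screens or better counterselection cannot supply the missing event. A replicating donor should allow many more cells and generations for exchange, provided its markers distinguish exchange from simple persistence.

Use a pVS1 vector without T-DNA borders, and clone arms of about 1 kb from beyond the outermost native borders. Between them, insert spectinomycin resistance and sfGFP, enclosed by directly repeated FRT sites. Outside them, insert sacB, eforRed and a second resistance gene.

After selecting transformants, culture about eight separately overnight without antibiotics, since direct transfer to sucrose can cure the plasmid poorly. Plate on M9 containing spectinomycin and 10% sucrose. Red survivors still have the backbone, so purify those that are only green. Confirm replacement using primers external to both arms, excise the cassette with Flp, and cure the Flp plasmid. Then sequence the strain and test for loss of galls and retained DNA delivery.

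One FRT scar remains. Support for the design is narrow, so let a first plating guide the scale of screening.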